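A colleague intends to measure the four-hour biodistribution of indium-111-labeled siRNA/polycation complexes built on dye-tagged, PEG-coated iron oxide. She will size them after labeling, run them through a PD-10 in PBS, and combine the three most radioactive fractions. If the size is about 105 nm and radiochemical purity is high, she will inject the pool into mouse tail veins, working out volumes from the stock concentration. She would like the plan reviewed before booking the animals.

The plan needs two changes between column and syringe. First, the pool should go through a sterile 0.22 µm filter, for example PVDF. With nonradioactive indium, the chemical stand-in for her isotope, such complexes come out of desalting with a second population in the micron range. Her sizing comes too early to see it, and purity only tells her that the indium is bound. Injecting that pool risks trapping aggregates in the lung's capillaries. Fragility is no reason to omit the filter, which passes roughly four fifths of the material and leaves a single population around 80 nm.

Second, volumes based on the stock would badly underdose the mice, because the full preparation can lower concentration something like twentyfold. The actual factor depends on her volumes and fractions, so she should read the filtrate's fluorescence against standards of the same particles. Dose per kilogram times body mass, divided by that concentration, gives the volume. Once she has confirmed that this volume is allowed and contains enough activity to count, she should book the animals.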